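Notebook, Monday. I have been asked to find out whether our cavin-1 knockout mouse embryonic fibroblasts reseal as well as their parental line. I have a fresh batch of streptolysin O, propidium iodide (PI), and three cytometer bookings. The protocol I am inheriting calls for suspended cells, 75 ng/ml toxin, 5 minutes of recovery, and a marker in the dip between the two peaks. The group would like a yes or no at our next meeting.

What would a tie mean under that protocol? It would mean very little. Fibroblasts lacking caveolin-1 can tie with wild type after a mild dose, even while their dim peak slides right, because the marker in the dip still counts that peak as repaired. My best guess for such cells, and for those between the peaks, is unfinished resealing. Mine is a different knockout, and not every lab sees the same pattern, so I need to look for it myself.

My priority is a range of doses, which will also titrate the new batch. I will use 0, 75, 150, 225 and 300 ng/ml. After 5 minutes of binding on ice, I will warm the cells to 37 °C with calcium, one set for 1 minute and another for 5. Both go back on ice and get 50 μg/ml PI for 5 minutes. I will acquire 10,000 cells or more from each tube.

I also need a calcium-free set that includes a dose below saturation. If the knockout stains more there, and its disadvantage with calcium disappears once I match wounding, I will give up the resealing explanation in favor of heavier initial damage. Unequal no-toxin backgrounds need matching too.

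For analysis, I will overlay the histograms and apply two markers to every file, one in the dip and one at the top edge of the no-toxin cells. If cells collect between the markers, I will try the stricter one first. If the scores agree and the dim peaks stay put, that would persuade me that the inherited marker and timing are fine. Imaging attached cells can confirm a difference without detachment or gating.

I will spend all three bookings on the full series, and change the marker or timing only if the change brings out an otherwise hidden difference reproducibly.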